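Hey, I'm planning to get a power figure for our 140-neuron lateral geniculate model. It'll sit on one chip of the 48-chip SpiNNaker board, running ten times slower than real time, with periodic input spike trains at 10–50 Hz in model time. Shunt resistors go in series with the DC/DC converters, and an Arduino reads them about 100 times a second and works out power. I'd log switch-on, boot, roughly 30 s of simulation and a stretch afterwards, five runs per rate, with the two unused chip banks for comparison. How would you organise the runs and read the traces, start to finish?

Your 140 neurons will add little to a bank's idle draw, so baseline drift and offsets between banks could rival the signal. Your design handles this: compare the active bank with its own idle level, and use the unused banks to track shared drift.

Could periodic input create a slow oscillation that distorts the mean? At tenfold slowdown it arrives at 1–5 Hz, which you sample comfortably and average over 30–150 cycles. It wouldn't readily explain a wave lasting several seconds. Aliasing of the timer tick could, since a 1 ms model step becomes 100 Hz, but a low-pass filter at roughly 10–20 Hz before the Arduino suppresses that. Residual ripple matters little when averaged over whole cycles.

I'd go ahead. Zero and calibrate the channels, note whether the shunts include converter losses, and warm up the board. Interleave the rates, using identical timing and logging markers for boot, loading, simulation and readout. Include about 30 s of settled idle on either side, and add runs with no input. Calculate power as rail voltage times shunt current, split the traces at your markers, and average the simulation plateau without the loading and readout transients. Subtract the bracketing idle level, then any simultaneous change in the unused banks. Report idle and added power at each rate, with the spread across five runs. State the slowdown too: each model second costs ten seconds' worth of energy.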